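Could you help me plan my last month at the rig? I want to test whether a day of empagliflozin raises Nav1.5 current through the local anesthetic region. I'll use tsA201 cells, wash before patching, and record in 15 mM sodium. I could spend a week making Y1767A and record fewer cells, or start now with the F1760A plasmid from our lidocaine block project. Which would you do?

Your existing plasmid was built for a question about block, and you would be carrying it over to a question about slow enhancement. The residues that matter for one action at a binding region need not matter equally for another. The probable reason is that side chains point in different directions as a protein changes conformation, so a drug finds different partners during trafficking.

With empagliflozin, F1760A seems to leave a partial increase, although the evidence is thin. You could spend your month on an intermediate result, or read the remaining response as evidence that the drug acts elsewhere. With mexiletine, enhancement plainly survives that mutation.

Take the week and make Y1767A, because it abolishes enhancement by both drugs. Split each wild-type and mutant transfection between empagliflozin and vehicle for 24 hours, allowing for serum binding when you set the dose. The effect can be modest, so use pilot variance to choose your cell numbers. Then test whether the drug-to-vehicle ratio differs between constructs, expecting Y1767A to sit near one. Add F1760A only if time remains.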